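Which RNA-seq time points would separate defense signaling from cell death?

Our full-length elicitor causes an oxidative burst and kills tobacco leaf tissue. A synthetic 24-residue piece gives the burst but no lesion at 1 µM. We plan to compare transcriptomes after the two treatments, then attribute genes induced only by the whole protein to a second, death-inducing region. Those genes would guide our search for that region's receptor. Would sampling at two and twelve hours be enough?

First establish whether a second region is needed. A nonlethal free peptide can kill when fused to a carrier, so your comparison might reflect format alone. Purify those same 24 residues behind His-tagged maltose-binding protein (MBP), leave it attached, and verify the mass. Infiltrate well above the full protein's half-maximal dose, for example at 1 µM, beside equimolar free peptide, identically purified MBP and full-length fusion. Score days two to five in three independent experiments. This effect is documented in only one family, but if your short fusion kills and MBP does not, death needs no second region.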